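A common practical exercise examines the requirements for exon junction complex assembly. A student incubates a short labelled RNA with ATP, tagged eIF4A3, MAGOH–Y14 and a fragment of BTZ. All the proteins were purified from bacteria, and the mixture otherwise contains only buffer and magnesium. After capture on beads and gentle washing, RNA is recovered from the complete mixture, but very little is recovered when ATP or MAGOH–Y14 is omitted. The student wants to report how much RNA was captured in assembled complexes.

The gentle pulldown can be quantified as it stands. Mild washing becomes misleading in splicing extracts, where eIF4A3 can accompany an RNA as part of a splicing complex without having closed around it. There, 1% Empigen BB is used to remove recruited protein while sparing the locked core. This mixture contains only purified components, so there is no spliceosome to provide that second route to the beads.

Measure the label in the bead fraction and subtract the value from a tag-only control. Divide by the signal in the input sample, then multiply by the fraction of the reaction that this sample represents. If one tenth was counted, recovery is 0.1 × (beads − control)/input. Apply the same calculation to the omission reactions, and repeat the assembly independently to estimate variation.

Dependence on ATP and MAGOH–Y14 supports the ordinary interpretation, because the nucleotide allows eIF4A3 to close and the heterodimer keeps it closed. The student should report the value as RNA recovered in assembled complexes, bearing in mind that bead capture is seldom complete.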